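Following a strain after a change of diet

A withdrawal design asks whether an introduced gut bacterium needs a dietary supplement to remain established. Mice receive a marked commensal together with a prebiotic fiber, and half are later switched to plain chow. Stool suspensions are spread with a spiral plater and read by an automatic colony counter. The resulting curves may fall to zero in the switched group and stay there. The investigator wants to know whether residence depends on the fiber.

Answering this requires terminal sampling, because stool counts describe only what leaves the animal. Two to three months without detectable shedding can conceal intestinal populations, occasionally one or two orders of magnitude above the stool detection limit.

Retain every mouse until a shared endpoint. Take a final stool, then separately weigh, homogenize and selectively plate contents from the proximal small intestine, ileum, cecum and colon. Compare diets by CFU/g and carrier frequency in each region. The supporting evidence is narrow, so pair stool and segment counts to learn whether your organism persists unseen.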